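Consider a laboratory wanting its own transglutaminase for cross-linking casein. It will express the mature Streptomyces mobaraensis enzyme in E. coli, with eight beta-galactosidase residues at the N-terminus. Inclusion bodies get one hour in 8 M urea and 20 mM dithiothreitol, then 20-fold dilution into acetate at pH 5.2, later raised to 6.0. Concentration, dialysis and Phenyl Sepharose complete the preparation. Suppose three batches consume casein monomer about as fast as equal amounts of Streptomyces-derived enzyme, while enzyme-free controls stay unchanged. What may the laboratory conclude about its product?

Dilution refolding works best on smallish, single-chain proteins that need no cofactor, complicated disulfide pairing or folding partner, so I first ask whether this enzyme qualifies. It is a calcium-independent monomer of about 38 kDa with one cysteine, the catalytic one. There are no disulfides to rebuild, and dithiothreitol helps protect that thiol. My one hesitation is that Streptomyces makes it with a propeptide that assists folding. If that help were indispensable here, though, the preparations would be nearly inactive. Poor folding could still reduce yield, with aggregates lost during purification.

Could the eight extra residues disturb folding or obstruct the active site? The N-terminus lies near the substrate cleft, so an effect is conceivable. However, a short, unrelated extension is unlikely to mimic the fitted propeptide that normally blocks it. Any interference large enough to matter for this application would slow casein consumption, and three batches show no appreciable slowing.

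The assay also relies on monomer disappearing only through cross-linking. Casein's open structure makes it an excellent substrate for proteases too, and enzyme-free controls would not reveal one carried over from E. coli. But a contaminant would have to persist through inclusion body isolation, urea and chromatography, then happen to match the authentic enzyme's rate three times. I find that unlikely. If monomer was followed on gels, the existing lanes will show the difference, since cross-linking gives larger species and proteolysis gives fragments.

I think the laboratory may conclude that it reproducibly obtains active, refolded transglutaminase, with roughly the same activity on casein per amount of protein as the Streptomyces enzyme under these conditions. The extension need not be removed for this purpose. Equal stability and equal activity on other substrates remain untested, but the product is suitable for cross-linking casein.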